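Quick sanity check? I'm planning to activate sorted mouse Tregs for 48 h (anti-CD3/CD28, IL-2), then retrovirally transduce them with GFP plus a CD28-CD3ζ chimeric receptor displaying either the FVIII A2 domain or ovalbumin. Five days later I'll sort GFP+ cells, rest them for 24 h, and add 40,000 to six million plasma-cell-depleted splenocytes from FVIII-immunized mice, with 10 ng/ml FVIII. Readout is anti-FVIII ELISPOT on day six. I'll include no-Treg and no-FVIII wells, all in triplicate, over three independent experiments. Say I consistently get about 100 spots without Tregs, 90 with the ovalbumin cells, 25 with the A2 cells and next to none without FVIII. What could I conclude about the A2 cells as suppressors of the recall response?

The obvious reading is that the A2 cells suppress the FVIII recall response, and that this depends on the antigen they display. They cut spots by 75% against no Tregs and about 72% against the ovalbumin cells, while the nearly empty no-FVIII wells show that you are measuring antigen-driven recall.

I did wonder whether carrying an artificial CD28-CD3ζ receptor might weaken the Tregs enough to distort the comparison. However, both populations have the same signalling domains and go through the same activation, transduction and sorting, so any general impairment is shared. It would also mean less suppression, which cannot explain a fall from 90 spots to 25. At most, you would be underestimating what fully fit cells could do.

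So the straightforward reading holds. With that result across three independent experiments, you could conclude that A2-displaying Tregs strongly suppress the generation of anti-FVIII antibody-secreting cells in vitro, at roughly one Treg per 150 splenocytes, and that the effect requires the A2 domain, since otherwise matched Tregs do very little.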